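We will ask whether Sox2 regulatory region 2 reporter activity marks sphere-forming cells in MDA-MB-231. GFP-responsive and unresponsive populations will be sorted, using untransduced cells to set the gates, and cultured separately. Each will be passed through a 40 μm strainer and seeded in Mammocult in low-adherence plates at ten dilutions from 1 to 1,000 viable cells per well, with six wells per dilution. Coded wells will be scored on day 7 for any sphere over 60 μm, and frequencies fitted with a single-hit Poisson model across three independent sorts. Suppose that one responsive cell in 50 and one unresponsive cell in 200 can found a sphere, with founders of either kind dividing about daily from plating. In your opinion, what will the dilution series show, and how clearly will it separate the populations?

A fixed scoring day could confuse slow growth with failure to found a sphere, so it is worth checking the timing. Daily division gives about 128 cells by day 7, which for cells roughly 15 μm across makes a sphere of around 80 to 90 μm. That clears your threshold with about a division to spare. To create a fourfold difference, roughly three-quarters of the founders in one population would have to miss the cutoff, and with equal division rates there is no reason for that.

Aggregation deserves more thought, because MDA-MB-231 forms loose clumps and straining only ensures that cells start apart. A 60 μm clump of non-founders needs a few dozen cells. That could happen at 500 to 1,000 cells per well, but almost all those wells contain a founder anyway. To distort the fit, it would have to happen often at about 20 to 200 cells, where it requires a large share of the well's cells to meet. This is much less likely in undisturbed flat-bottomed wells, so avoid round bottoms, which collect cells, and check for clumps on day 1.

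I expect two dose-response curves of the same shape, with the unresponsive one shifted to fourfold higher cell numbers. The responsive and unresponsive populations should give about 18% and 5% positive wells at 10 cells, 63% and 22% at 50 cells, 86% and 39% at 100 cells, and 98% and 63% at 200 cells. Both will be almost entirely negative at one cell and positive at 1,000.

Assuming roughly geometric spacing, a single sort will usually resolve the difference, although with wide intervals. Three consistent sorts should separate the populations clearly, giving frequencies near 1 in 50 and 1 in 200 and a rough 95% interval of 2.5 to 6.5 on the ratio. Reporter activity would enrich for sphere-forming cells without marking them exclusively.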